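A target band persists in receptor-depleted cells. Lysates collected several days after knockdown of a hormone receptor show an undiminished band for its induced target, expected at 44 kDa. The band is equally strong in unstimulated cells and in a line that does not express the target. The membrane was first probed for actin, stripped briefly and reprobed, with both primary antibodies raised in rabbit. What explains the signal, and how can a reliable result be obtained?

The band is almost certainly residual actin signal. Actin runs at about 42 kDa, too close to distinguish from 44 kDa, and a brief strip often leaves antibody on such an abundant protein. The anti-rabbit secondary then detects it again. This explains the equal signal in unstimulated cells and the non-expressing line, and means the blot says nothing yet about the knockdown's effect.

The quickest check is to strip as before, reblock and apply secondary alone. A returning band shows that primary antibody survives the strip, although a blank is less conclusive because the membrane has now been stripped twice. A fresh blot settles the matter:

1. Run 20 to 30 µg of the existing lysates on a 10% gel, including stimulated and unstimulated cells with control or receptor knockdown, plus the negative line.
2. Image a total protein stain such as Ponceau S before blocking, and use that for normalisation.
3. Probe for the target first, using a fresh antibody dilution, since the used one may have picked up actin antibody. Keep exposures below saturation.
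4. Confirm receptor depletion in the same lysates.
5. If actin is required, use a duplicate gel, or a mouse antibody with cross-adsorbed fluorescent secondaries in separate channels. Vinculin, at about 120 kDa, is more convenient because the membrane can be cut and both halves probed separately.

A trustworthy target band should rise with hormone in control cells and be absent from the negative line. Only then can the knockdown lanes be interpreted.

If a uniform band appears on a membrane that has never seen actin antibody, the target antibody is probably cross-reacting. Switch to a knockout-validated antibody and measure the transcript by qPCR in the meantime. If the band proves specific but survives receptor depletion, protein made earlier may be persisting, so establish the knockdown in hormone-depleted medium for 48 to 72 hours before stimulating.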